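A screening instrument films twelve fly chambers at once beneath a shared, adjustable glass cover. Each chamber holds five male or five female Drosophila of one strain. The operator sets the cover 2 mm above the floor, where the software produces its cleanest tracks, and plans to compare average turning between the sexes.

The 2 mm gap leaves the larger females especially little headroom.

Why might a shared cover be unfair? It can alter female locomotion more than male locomotion, creating an apparent sex difference even though every fly walks.

What should the operator change? She should set 3 mm and examine centre and edge separately, because pooling hides effects. That height is not proven neutral, which comparing two heights can help check.

Will extra identity swaps matter? They usually barely affect single-sex chamber averages, each counted once. Correcting a few recordings checks this.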